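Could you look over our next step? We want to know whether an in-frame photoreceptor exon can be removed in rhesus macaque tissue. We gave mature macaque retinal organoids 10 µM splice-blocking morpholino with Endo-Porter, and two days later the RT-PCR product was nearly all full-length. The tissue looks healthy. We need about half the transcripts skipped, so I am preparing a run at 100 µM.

Stay at 10 µM and wait longer, because 100 µM risks damaging the tissue and two days is too soon to judge. Mature retinal organoids can accumulate skipped transcripts for weeks, reaching about a third after a month from one dose, or over half with weekly doses. Run both schedules beside matched control oligos, harvest weekly through week four, and plot 100 × skipped / (skipped + full-length). Those expectations rest on little evidence and may not transfer to macaque. If your curve falls short but is still rising, extend treatment before increasing concentration.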